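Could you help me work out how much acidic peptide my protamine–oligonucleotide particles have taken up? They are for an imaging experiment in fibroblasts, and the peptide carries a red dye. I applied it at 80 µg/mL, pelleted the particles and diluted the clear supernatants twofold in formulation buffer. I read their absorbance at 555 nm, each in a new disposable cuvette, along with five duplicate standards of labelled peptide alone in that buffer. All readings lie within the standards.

A rushed calculation could miss your twofold dilution, halving the free peptide and overstating loading. Allow for that, and your ordinary calibration will serve.

Peptide-only standards can mislead in reversed-phase HPLC, where an acidic peptide may partly stay in the instrument and emerge in the next injection, particularly when protamine is scarce. That calls for adding equal protamine to standards and separated supernatants. You read each solution in a new cuvette, however, so there is no column or shared flow path to pass peptide along. You need no added protamine.

1. Subtract the buffer blank from every reading.
2. Fit absorbance against standard concentration, and check that the line is straight and the duplicates agree.
3. Read each supernatant from the line and multiply by two to obtain free peptide.
4. Calculate loading (%) as 100 × (1 − free peptide / 80), with free peptide in µg/mL.

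Report the mean and spread across independently prepared batches, and state that loading was obtained by difference.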